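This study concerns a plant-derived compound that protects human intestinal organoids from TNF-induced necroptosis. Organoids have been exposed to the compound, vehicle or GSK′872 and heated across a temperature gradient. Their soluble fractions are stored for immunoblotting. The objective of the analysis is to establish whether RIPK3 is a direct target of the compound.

Scoring overlapping curves as "no binding" could discard a real target. GSK′872 itself binds RIPK3 without detectably shifting it in cells, although the evidence is limited to a few lines and our blots will check this in organoids.

The primary endpoints will therefore be dye-based thermal stabilization and kinase inhibition of recombinant human RIPK3 kinase domain. Runs will count only if GSK′872 responds. Two positive endpoints will support binding, and two negatives will make kinase-domain binding unlikely. Reproducible organoid shifts will be followed up, while unchanged curves will be reported as uninformative.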